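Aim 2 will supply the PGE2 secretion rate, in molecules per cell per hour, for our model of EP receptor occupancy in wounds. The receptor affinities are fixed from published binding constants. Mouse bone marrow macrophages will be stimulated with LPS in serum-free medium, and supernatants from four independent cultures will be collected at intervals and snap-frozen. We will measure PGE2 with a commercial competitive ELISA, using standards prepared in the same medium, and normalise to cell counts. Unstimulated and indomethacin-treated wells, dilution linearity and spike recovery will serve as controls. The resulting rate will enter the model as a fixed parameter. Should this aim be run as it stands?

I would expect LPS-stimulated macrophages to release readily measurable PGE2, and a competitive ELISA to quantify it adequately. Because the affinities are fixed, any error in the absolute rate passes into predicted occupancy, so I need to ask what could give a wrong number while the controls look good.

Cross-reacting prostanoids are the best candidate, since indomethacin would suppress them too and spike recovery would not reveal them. Would dilution expose them? Not necessarily, since a cross-reactant can dilute in parallel. Unstimulated wells lack the induced lipids altogether. Every control could therefore pass while the antibody counts other cyclooxygenase products as PGE2. That would inflate the secretion rate, and with affinities fixed, the model would predict too much receptor occupancy.

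Whether the gap matters is something only experiments can show. PGE2 ELISAs can read notably above mass spectrometry in activated macrophage supernatants, but the evidence is thin and labs' results are mixed. Cross-reactivity is the likely cause, though unproven, and there is no general correction factor, so these samples need their own check.

I would amend the aim. Send paired frozen aliquots from across the time course for LC-MS/MS, with deuterated PGE2 added before extraction and PGD2 separated chromatographically. Calculate the rate from those values, keeping the ELISA if the two agree. Without that comparison, the ELISA rate should enter the model only as a probable upper estimate.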